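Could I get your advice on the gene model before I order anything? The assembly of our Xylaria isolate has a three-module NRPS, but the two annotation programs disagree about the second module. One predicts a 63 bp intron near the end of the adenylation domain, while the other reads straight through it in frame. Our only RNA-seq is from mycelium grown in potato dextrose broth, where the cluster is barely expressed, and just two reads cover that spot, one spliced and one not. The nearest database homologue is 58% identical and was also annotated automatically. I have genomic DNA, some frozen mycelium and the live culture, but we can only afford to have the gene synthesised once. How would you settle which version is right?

I'd settle it by RT-PCR across the junction before ordering. My bet leans towards the intron being real, because a read spliced exactly at the predicted boundaries is hard to get by accident, whereas an unspliced one could be pre-mRNA or contaminating DNA.

- Check the sequence first. Confirm that the spliced read maps uniquely with good overhangs, and look for GT and AG ends and a plausible branch point. Align both translations with your other two modules and experimentally characterised A domains, rather than trusting the automatic homologue. An extra 21 residues interrupting a conserved motif favours splicing, while losing part of motifs A8 to A10 argues against it.
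- Extract RNA from the frozen mycelium, treat it with DNase and reverse transcribe 1 to 2 µg with a gene-specific primer. PCR often detects transcripts that RNA-seq barely sees.
- Design primers specific to module two, giving about 250 bp unspliced and 187 bp spliced. Run 35 to 40 cycles alongside genomic DNA and a no-RT control, resolve on 2% agarose and sequence the bands. If there is an undisputed intron nearby, span that too, so you can recognise processed transcripts.
- If nothing amplifies, try nested PCR, then RNA from the live culture grown on rice or in low-nitrogen medium, harvested at a few ages.

A dominant spliced product means you should order the shorter version. An unspliced product is convincing when the no-RT control is blank and a neighbouring intron has been removed. If you get both, favour the version that preserves the conserved domain.

Should it stay ambiguous, order the longer version, since deleting 63 bp by PCR is cheap and lets you test both from one synthesis. Put unique restriction sites around that region so you can edit a small subclone, and check the gene's other intron calls with the same cDNA before ordering.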